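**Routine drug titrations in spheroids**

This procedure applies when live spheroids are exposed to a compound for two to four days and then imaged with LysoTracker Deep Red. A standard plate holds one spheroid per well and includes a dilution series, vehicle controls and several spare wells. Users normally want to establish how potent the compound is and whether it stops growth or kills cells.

Read total Deep Red as the amount of living tissue, and expect it to decrease with dose in step with ATP. Despite its reputation as a stress marker, the dye mainly labels viable outer layers here. Slight brightening during arrest is outweighed by smaller size, so even senescence-inducing drugs should give a falling curve.

1. **Include doses well below those causing visible death.** The signal can halve before caspase or shape changes become prominent.
2. **Aim for diameters under about 450 µm.** Bigger spheroids develop core apoptosis that confounds drug effects.
3. **Assay ATP in spare wells at dosing.** This provides the baseline for judging net loss.
4. **Add a caspase-3/7 probe with the compound.** A lower total alone cannot distinguish arrest from death.
5. **Apply 20 nM Deep Red after treatment, follow uptake and fix a reading time.** Loading only begins to level off near eight hours, so uneven timing distorts comparisons.
6. **Log total intensity, mean intensity, area and roundness.** Calculate roundness as perimeter²/(4π × area), because values climbing above one expose disintegration that could pass for growth.
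7. **Scale to vehicle and fit each decline separately.** Well-separated arrest and killing produce a small step and then a large one. Each EC50 is the dose halfway down its own step.
8. **Assay ATP in the imaged wells.** Agreement within about twofold supports the EC50, and ATP may reveal a phase the dye misses.
9. **Mark the dose where final ATP equals baseline.** This tentatively divides cytostatic from cytotoxic effects. Confirm that spheroids below it remain intact and bright with little caspase, while those above it dim and activate caspase.
10. **Validate every new model or dye against ATP.** Few drugs and lines underpin this procedure. Other LysoTrackers may label dying cells, and prolonged or lysosome-directed treatments could change the response.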